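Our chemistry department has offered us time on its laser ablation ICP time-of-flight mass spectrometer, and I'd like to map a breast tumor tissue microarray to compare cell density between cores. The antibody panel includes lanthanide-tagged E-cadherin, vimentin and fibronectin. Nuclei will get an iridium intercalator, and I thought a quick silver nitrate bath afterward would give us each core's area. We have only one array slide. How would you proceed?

Skip that bath. Silver nitrate on iridium-stained tissue can precipitate flakes holding both elements, at concentrations as low as 10 µM. Your spectrometer separates the masses easily, but the flakes really contain iridium, so they could inflate nuclear counts even if you never analyzed silver.

Keep the intercalator and measure core area from whichever of E-cadherin, vimentin and fibronectin stain well. Clip each channel at its 0.5th and 99.5th percentiles, stretch that interval from zero to one, and average the channels. Threshold the average, then divide each core's nuclear count by its area.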